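Chromatin immunoprecipitation is meant to measure how much of a protein binds chromosomes. I read that degrading the cofactors CBP and p300 can raise that protein's production from an introduced gene, possibly hiding weaker binding behind greater abundance.

In fly wings, similarly, excess TOR growth signalling lowers two standard readouts of the regulator Yorkie without detectably lowering its activity, possibly through a cell death response. Both treatments reach the readout by a side route, which no replicate would expose.

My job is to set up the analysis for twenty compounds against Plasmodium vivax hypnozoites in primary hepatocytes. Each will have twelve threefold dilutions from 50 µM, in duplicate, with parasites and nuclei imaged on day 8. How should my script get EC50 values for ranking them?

My counts also pass through machinery that the treatment can disturb, so some points may report on that machinery. Where those assays need protein production, mine needs clearance of damaged parasites, apparently by healthy hepatocytes. Toxic doses often leave parasites countable, bending inhibition back down. A sigmoid through everything could understate maximum inhibition and misrank a good compound.

The script will first find the concentration causing 20% nuclei loss. It will exclude points showing both toxicity and rebound from the fit, while keeping them on the plot. I'll require reproducible inhibition without nuclei loss. And any compound previously rejected on one toxic 10 µM well goes back for lower doses, even if its count never fell.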